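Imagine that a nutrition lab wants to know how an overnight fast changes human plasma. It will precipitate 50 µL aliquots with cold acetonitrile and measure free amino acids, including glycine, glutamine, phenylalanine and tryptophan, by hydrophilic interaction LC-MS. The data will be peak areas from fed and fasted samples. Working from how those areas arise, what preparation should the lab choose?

A peak area is roughly concentration multiplied by the fraction extracted and the instrument's response. An extra preparation step therefore helps if it raises or steadies the product of those last two factors. In untargeted reversed-phase plasma profiling, 1% formic acid before acetonitrile does both, whereas acidifying the finished extract adds no signal. Here, however, free amino acids are being measured by hydrophilic interaction chromatography. For that measurement, acid brings no signal gain and lowers all four named analytes. It follows that the lab should precipitate every tube with plain cold acetonitrile, as planned.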